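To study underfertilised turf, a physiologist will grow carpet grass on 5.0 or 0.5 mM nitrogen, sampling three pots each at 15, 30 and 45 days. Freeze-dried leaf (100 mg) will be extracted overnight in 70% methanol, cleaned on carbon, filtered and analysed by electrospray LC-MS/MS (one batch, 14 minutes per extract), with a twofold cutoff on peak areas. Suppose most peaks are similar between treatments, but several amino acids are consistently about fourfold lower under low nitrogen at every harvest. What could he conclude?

He could conclude that low nitrogen supply reduces the leaf pools of those free amino acids to roughly a quarter of their level in well-fed grass, per unit dry weight. The effect is established by day 15 and persists through day 45, while most other detected metabolites change less than twofold.

This makes physiological sense, because free amino acids are early products of nitrogen assimilation, and their pools shrink readily when supply falls. Equal masses of leaf receive the same extraction and cleanup, so comparing a compound's peak area between treatments is a fair relative measure, and the difference recurs at three harvests.

Could drifting electrospray response have produced it? Eighteen extracts at 14 minutes each take just over four hours, during which response typically varies by roughly 10 to 20%, far short of fourfold. A general loss of sensitivity would also lower the other peaks, and random fluctuations would not repeatedly single out the low-nitrogen pots. The amino acid decrease can therefore be read as a real response to underfertilisation.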